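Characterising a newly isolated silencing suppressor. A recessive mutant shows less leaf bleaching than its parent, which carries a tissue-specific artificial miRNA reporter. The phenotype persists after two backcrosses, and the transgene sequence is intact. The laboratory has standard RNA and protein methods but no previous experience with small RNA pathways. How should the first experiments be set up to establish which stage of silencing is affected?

Start by measuring the precursor, mature artificial miRNA and target in mutant, parent and nontransgenic plants, using three matched biological replicates. Extract with TRIzol, since many columns lose small RNAs. Use RT-qPCR for precursor and target, and stem-loop RT-qPCR for the miRNA, including miR159 and U6 controls.

Low precursor and miRNA suggest reduced transgene transcription, so check promoter methylation. Accumulated precursor with little miRNA indicates defective processing, while normal precursor with little miRNA suggests instability. Confirm by small RNA northern blot, which also reveals size changes.

Normal miRNA with restored target mRNA or protein points to AGO1 function or movement. Raised endogenous targets, such as MYB33, favour a general activity defect, which an AGO1 western and immunoprecipitation can pursue. If these are normal, test movement by comparing miRNA in source and recipient tissues. Do this even if the miRNA is reduced, since some movement mutants also have less. A recipient/source ratio below the parent's suggests impaired movement, whereas lower production alone should change it little.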